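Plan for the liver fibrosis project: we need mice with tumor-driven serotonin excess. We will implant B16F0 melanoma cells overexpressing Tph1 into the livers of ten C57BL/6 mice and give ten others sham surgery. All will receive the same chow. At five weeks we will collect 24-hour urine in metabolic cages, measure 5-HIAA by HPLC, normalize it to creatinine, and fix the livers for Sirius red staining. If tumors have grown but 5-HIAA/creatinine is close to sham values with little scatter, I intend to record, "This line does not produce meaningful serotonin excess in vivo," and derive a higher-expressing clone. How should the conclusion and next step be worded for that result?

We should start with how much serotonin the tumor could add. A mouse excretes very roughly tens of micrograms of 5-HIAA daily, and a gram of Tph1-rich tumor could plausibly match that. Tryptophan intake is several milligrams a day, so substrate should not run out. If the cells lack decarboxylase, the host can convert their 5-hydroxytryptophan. Must the extra serotonin leave the body as 5-HIAA? That requires the monoamine oxidase route, but mice can also glucuronidate serotonin, and we are releasing it inside the liver. Our assay would miss anything cleared that way. Little scatter would not reassure us, since all the mice share this metabolism.

Reasoning cannot tell us how much is hidden or which sample would reveal it. What has been found experimentally with such tumors is that 5-HIAA can stay near sham values despite biologically active excess, while urinary serotonin, though only a trace, rises severalfold. Peripheral blood can look normal too. Glucuronidation remains an unproven explanation, the evidence is thin, and other labs' results are mixed, so we should compare both analytes in our own animals.

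We should record, "Urinary 5-HIAA/creatinine was not elevated; this does not exclude serotonin excess," and defer recloning, which risks discarding a working line. Next, we measure serotonin itself in the same 24-hour urine and decide by comparing log(serotonin/creatinine) with shams, first checking that the assay can quantify the low levels in sham urine.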